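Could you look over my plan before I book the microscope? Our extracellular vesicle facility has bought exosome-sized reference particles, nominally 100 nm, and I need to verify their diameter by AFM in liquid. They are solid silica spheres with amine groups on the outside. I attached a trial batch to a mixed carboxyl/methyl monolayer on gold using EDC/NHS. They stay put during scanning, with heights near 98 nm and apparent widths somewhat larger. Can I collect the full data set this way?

AFM records a particle as it sits on its support, so the result reflects its suspended size only if attachment preserves it. With membrane vesicles, your surface can cause flattening and, possibly through rupture or selective capture, diameters that stay far too small after volume correction. For those I would start with poly-L-lysine and glutaraldehyde on mica. Your spheres are solid silica, which attachment will neither spread nor burst, so carry on with the gold.

1. Check the vertical calibration against a step-height standard.
2. Couple the spheres in amine-free buffer as before, rinse, and keep them submerged.
3. Scan several well-separated fields in tapping mode, with pixels fine enough to catch each summit.
4. Measure about 100 isolated spheres relative to the surrounding surface, leaving out clusters.
5. Take each height as the diameter, and compare the mean and spread with the supplier's certificate.

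The extra width is expected from the shape of the tip. It does not indicate flattening, and you need no volume correction.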